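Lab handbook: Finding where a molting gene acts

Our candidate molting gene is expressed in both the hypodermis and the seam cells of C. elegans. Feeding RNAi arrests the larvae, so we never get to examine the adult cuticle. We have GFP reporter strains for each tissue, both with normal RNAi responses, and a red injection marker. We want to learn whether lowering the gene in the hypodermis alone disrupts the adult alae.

A hasty assessment would write off this experiment, predicting that systemic RNAi will silence the adjoining seam almost completely. In fact, a hypodermal hairpin can strongly silence its own tissue with no visible loss of seam GFP. Begin in our ordinary strains and expect local knockdown.

1. Drive the hairpin with dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. Native dpy-7 is weakly active in dividing seam cells and might silence them directly. For a seam comparison, use the first srf-3 intron with a minimal pes-10 promoter.
2. Amplify a few hundred base pairs of exon without BpiI or Esp3I sites, so that the insert survives assembly.
3. Use a vector with one entry site per enzyme and non-palindromic overhangs, so that one Golden Gate reaction inserts both orientations. The order is promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
4. Test each driver with a GFP hairpin against both reporters, because confinement must be checked. Identify carriers by the red marker.
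5. Fix each tissue's exposure on non-carrier siblings. Lengthening it to find residual signal may saturate the spared tissue and hide dimming.
6. Score every animal as absent, reduced or unchanged, because silencing varies. Expect complete loss in the target tissue in roughly half.
7. Target the molting gene and compare alae in carriers and non-carriers. Confirm that carriers develop without whole-animal defects, which would confound the result.

Evidence for seam sparing is limited and qualitative, so modest knockdown remains possible, and confinement of seam hairpins has only indirect support. Other labs do see spread from neurons and pharynx. Repeat the reporter controls for each new promoter, array dose and stage. If the neighbor dims, retest in a sid-1 mutant, where restored signal indicates transport and continued silencing suggests promoter leakage.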